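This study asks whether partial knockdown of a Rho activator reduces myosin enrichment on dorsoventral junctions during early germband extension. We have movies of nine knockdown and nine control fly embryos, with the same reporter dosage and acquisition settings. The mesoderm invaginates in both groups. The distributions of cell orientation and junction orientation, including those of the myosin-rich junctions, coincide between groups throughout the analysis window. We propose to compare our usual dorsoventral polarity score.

An axis-based score can mislead when one group experiences a different pull, which turns enriched junctions towards the axis and raises the score without recruitment. Here the orientation distributions coincide, so alignment contributes equally to both groups. We will use the usual score as proposed.

Movies will be synchronised to the beginning of extension. For each cell and frame, we will fit mean junction intensity as m + a·cos2θ + b·sin2θ, measuring θ from the anteroposterior axis, and take −a as the dorsoventral score. Scores will be averaged within each embryo, giving nine independent time courses per group.

We will report the difference between groups with its confidence interval, together with mean junctional density to show any general loss of myosin. A lower score in the knockdown will be read as weaker polarised enrichment.

Reports differ on how tissue forces affect myosin, so this reasoning covers only the present window. Anyone extending it to later stages should check that the orientations still agree.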